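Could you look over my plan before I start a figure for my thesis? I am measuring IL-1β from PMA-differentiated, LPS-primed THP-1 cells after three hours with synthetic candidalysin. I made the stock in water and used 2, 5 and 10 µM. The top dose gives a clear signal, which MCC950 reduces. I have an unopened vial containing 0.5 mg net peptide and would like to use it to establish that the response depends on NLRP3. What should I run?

Change the solvent before repeating anything. In water, much of this peptide remains as microparticles. That makes it look weaker, and macrophages that swallow the particles can activate NLRP3 for that reason alone.

1. Add 151 µL of neat DMSO directly to the unopened vial's powder to make 1 mM. Adding a little DMSO to the old stock will not rescue it.
2. Prepare 100× stocks in DMSO for final doses of 0.1, 0.3, 1, 3 and 10 µM. Dilute each 1:50 in serum-free medium and add 50 µL to wells holding 50 µL. Include a 1% DMSO control and confirm that the cells tolerate it.
3. Examine the dilutions at 200× beside vehicle and a soluble peptide. You should see no microparticles.
4. Measure IL-1β and LDH at three hours. Choose a rising dose, probably 1 µM or below, since toxicity may depress IL-1β higher up.
5. Pretreat for one hour with 2 µM MCC950, using nigericin as the positive control, and blot for 17-kDa IL-1β.

Findings differ between labs, so run your water stock alongside. Inhibition confined to the particulate preparation would suggest an artefact.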